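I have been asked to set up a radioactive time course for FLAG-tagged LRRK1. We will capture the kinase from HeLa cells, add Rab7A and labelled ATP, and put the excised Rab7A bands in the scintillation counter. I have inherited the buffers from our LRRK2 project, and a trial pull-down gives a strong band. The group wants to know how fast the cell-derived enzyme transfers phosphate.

The counter can only report activity that survives extraction, so I should look at those buffers first. LRRK2 is routinely extracted in 1% Triton X-100. LRRK1 prepared that way comes down in normal amounts but works poorly, so my strong band could accompany a misleadingly slow rate.

I will substitute 0.3% (w/v) CHAPS, lyse on ice and leave Triton out of every wash. Digitonin at 1% also keeps activity nearer that of recombinant enzyme, but it costs more.

Evidence for this effect is limited and comes from overexpressed protein in another cell line. Before the full time course, I will extract matched dishes with Triton or CHAPS and assay them beside recombinant LRRK1. Keeping Rab7A input equal, I will subtract the counts obtained with kinase-inactive LRRK1 and divide by the amount of kinase in each reaction.

If anyone just wants a blot of cellular phospho-Rab7A, the old buffer will do. CHAPS and digitonin release only about half as much Rab7A, so I must not compare raw bands between detergents.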